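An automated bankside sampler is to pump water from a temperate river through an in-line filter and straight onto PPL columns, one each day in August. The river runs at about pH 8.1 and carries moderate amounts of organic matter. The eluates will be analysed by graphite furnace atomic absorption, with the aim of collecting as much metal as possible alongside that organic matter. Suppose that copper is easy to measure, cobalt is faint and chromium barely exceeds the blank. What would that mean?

**Would it mean that the river has almost no extractable cobalt or chromium?**

No. It would show only that little is extracted at the river's own pH. Loading such water at pH 2 recovers roughly four times the cobalt, tens of times the chromium, and double the copper and nickel. This is probably due in part to better retention of organic ligands.

**How should the operator change and check the sampler?**

The filtrate should be dosed to pH 2 with trace-metal-grade HCl ahead of the column, with 500 mL loaded per 200 mg of PPL and eluted in about 1 mL of methanol. Replicate runs of one water at both pH values will give the gain for each element. Each pH needs its own blanks, especially for chromium.

**Would stronger signals then represent the river's natural complexes?**

They would not establish that, because acid might free colloidal metal or alter chromium's chemical form. The operator should add the acid step for yield and record the values as PPL-extractable metal at pH 2.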